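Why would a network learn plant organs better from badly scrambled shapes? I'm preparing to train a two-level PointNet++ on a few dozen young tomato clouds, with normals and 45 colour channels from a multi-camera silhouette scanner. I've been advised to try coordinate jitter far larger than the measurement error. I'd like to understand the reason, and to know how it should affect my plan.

The cause is unsettled, but the effect in your kind of data is clear. Jitter of 4-11% of plant height largely prevents overfitting and improves stem and leaf stalk F1 by around 0.15 compared with no augmentation. Jitter of 1% or less hardly changes anything.

One possibility is that unreliable positions make the network draw on other inputs, such as colour. Another is that the noise simply stops it overtraining on fixed points, in which case it might add little on top of resampling or early stopping.

You can choose correctly under either explanation by using validation plants kept apart from your test plants. Centre the clouds and rescale their heights to span 0 to 1. Perturb each training coordinate with independent Gaussian noise, trying σ = 0, 0.005, every hundredth from 0.01 to 0.09, and 0.11. Expect a wide plateau beginning near 0.04, although by 0.05 you won't recognise most organs from positions alone. Begin at 0.08, average five runs at each level, and adopt the level with the highest validation stem F1.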